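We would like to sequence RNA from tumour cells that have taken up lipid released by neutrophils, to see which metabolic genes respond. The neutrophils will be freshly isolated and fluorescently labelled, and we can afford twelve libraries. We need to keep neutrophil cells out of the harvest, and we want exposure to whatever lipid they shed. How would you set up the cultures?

You need to exclude one thing while admitting everything else, and a physical screen rarely manages that. When a stimulus is intercepted, its target appears indifferent to it. In fish retinas, for instance, residual jelly leaves the underlying cells poorly stained, so that they drop out of the count although they are there.

The tempting choice for you, a 0.4 µm insert, could similarly shield the tumour cells from part of what the neutrophils shed. You might then report that few genes respond, having sequenced cells that received little lipid.

Those inserts can show no transfer where conditioned medium shows it, possibly because large vesicles or budded droplets cannot cross. Compare the two by imaging before spending any libraries. Leave washed, labelled donors in dye-free medium for 24 hours, then pellet them at 300 × g for five minutes. Take the supernatant with its floating lipid and inspect it for remaining cells. Resist filtering it for extra purity, since that could remove the very carriers you want. Confirm internal label with confocal stacks. If only the medium delivers it, sequence those recipients, and treat the mismatch as a lead towards large carriers.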